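To measure a membrane's stiffness, a simulation must capture waves in which both layers bend together. I read that a box big enough for a coarse model can fail with an atomically detailed one, where only longer waves are shared.

I also read about software that counts blood vessel branches. Trained on eyes and chick membranes, it can turn one thick skin vessel into a mesh, possibly because the width is unfamiliar. Total length still looks right. Both methods take their home ground's dimensions for granted.

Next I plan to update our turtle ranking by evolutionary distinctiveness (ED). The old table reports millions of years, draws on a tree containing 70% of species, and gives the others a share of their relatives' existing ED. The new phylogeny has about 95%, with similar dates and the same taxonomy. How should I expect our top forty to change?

Again, values from one set of cases are being stretched over another that they may not fit. The sharing rule is my box or tracing model, and the missing 30% are its unfamiliar material. Tree-derived scores, like vessel length, may look fine while saying nothing about the rest.

Neither reading predicts the sign. It's a separate fact that sharing runs a third to a half low for randomly deleted species, whereas genus means run high. So I expect some imputed turtles to climb into the forty, though labs' mixed findings make that something to verify.

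I'll treat the old scores as two separate groups. I'll constrain still-missing species taxonomically, sample complete dated trees, and rank by median ED. Then I'll compare old with new within each group, including imputed species far below fortieth place. If tree-derived scores also shift, I'll examine dating and sampling.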